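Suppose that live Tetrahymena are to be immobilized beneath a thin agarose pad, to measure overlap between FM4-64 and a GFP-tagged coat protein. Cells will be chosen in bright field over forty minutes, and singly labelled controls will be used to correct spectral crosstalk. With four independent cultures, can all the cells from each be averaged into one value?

Bleed-through is the customary concern, but the single-label controls cover it. Averaging, however, combines cells held briefly with cells held at length, and an experimental intrusion can alter the very process under study. Introducing DNA into blood vessel cells, for instance, probably arouses defences that suppress its expression.

The intrusion here is immobilization. In coverslip mounts, notably with polyethylene oxide, a growing share of Tetrahymena show apparent multivesicular phagosomes, possibly stress-induced, that collect FM4-64. Whether agarose does this needs checking. Such bodies, if they lacked the coat protein, would drag down all four averages and understate its association with endosomes.

Before pooling, follow one pad for the full period, looking for large dye-positive bodies enclosing vesicles. If they emerge, change pads before they become common. Screen every cell through its depth without viewing GFP, record exclusions, and calculate each culture's mean only from cells containing few or none.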